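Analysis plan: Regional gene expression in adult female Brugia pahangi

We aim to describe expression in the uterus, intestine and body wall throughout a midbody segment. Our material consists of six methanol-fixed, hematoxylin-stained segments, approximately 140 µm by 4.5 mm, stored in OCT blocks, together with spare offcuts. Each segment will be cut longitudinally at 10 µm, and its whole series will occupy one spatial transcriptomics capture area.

**Rationale.** Reconstruction requires the worm itself to lie in the cutting plane, which aligning a molded block does not ensure. The expected number of full-length sections is (140 − 4,500 tan θ)/10 at tilt θ. This falls from 14 when level to about 6 at one degree. We will therefore re-embed every segment.

**Preparation.** We will section a plain OCT bed flat on the chuck, then lock the head angle and mark the chuck's rotation. Each segment will be excavated cold, cleared of old medium and placed wholly against the bed, with minimal softening if curved. It will be frozen immediately under chilled OCT, leaving the bed unmelted. After retracting, reseating to the mark and equilibrating, we will collect all tissue sections without overlapping their OCT.

**Quality control.** Before analyzing expression, we will confirm that both ends appear within a few sections. Migrating profiles will be flagged as tilt and separate islands as possible bowing.

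**Validation.** Because the procedure is only lightly validated, we will first compare RNA integrity in re-embedded and conventionally embedded offcuts, using two or three per extraction.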